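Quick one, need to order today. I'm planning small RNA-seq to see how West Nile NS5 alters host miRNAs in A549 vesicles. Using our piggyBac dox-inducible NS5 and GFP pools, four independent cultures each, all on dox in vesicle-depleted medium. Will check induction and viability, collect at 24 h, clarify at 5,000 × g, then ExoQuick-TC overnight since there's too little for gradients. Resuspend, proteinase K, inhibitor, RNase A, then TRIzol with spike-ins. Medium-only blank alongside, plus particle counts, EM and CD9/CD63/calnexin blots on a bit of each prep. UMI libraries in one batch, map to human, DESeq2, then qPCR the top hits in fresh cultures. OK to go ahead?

ExoQuick brings down protein-bound miRNA along with vesicles, so the main way to get a convincing false hit is for NS5 to change the release of Argonaute complexes. Particle counts, EM and marker blots would not show which material carried the RNA. Your digestion addresses this in the right order, though: proteinase K exposes the RNA, the inhibitor protects the RNase from the protease, and RNase A removes what is unprotected before TRIzol. Some resistant aggregates or lipoprotein-associated RNA could survive, but that mainly limits how narrowly you can name the carrier.

Dying cells are another possible source, since membrane-bound debris would resist digestion and a 5,000 × g spin leaves some larger vesicles behind. Collecting at 24 hours and checking viability and calnexin make substantial unnoticed contamination less likely. You are also asking about vesicles generally, so you do not need a pure exosome fraction.

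Depleted serum can still contain bovine miRNAs that map perfectly to human. The medium blank should flag those, and the digestion should reduce them. Doxycycline is present in both arms, GFP provides a reasonable control for induced expression, and pools average out individual insertion sites. Ligation bias should be largely shared within one library batch, while UMIs handle amplification duplicates at low input.

NS5 could also change total vesicle output, which standard DESeq2 normalisation would largely hide. Your spike-ins and particle counts already let you distinguish that from a change in miRNA composition.

I would go ahead and order as planned. I am fairly confident that the design can identify NS5-associated changes in protected miRNAs in a vesicle-enriched fraction. The remaining risk is some uncertainty about exactly which particles carry them, which does not justify gradients for this screen.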